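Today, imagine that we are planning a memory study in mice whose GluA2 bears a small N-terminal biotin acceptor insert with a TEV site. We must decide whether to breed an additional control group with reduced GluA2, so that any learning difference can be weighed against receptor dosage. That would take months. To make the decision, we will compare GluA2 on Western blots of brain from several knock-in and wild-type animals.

The usual approach is to boil the lysates, measure the bands and read a weaker band as less receptor. Its flaw is that this insert weakens the GluA2 signal while it is attached. You would see a smeared doublet, infer a shortage and spend months controlling for it. Yet with the tag cleaved, that protein runs as one band at the wild-type level. We don't have the mechanism, and we shouldn't assume that every tagged protein acts this way, but here the remedy works.

So let us build the measurement properly. Start with an antibody to the part of GluA2 that stays behind after cutting. Make a lysate from each animal, and keep away from SDS, heat and iodoacetamide, which would disable the protease.

Now split every lysate in two. One portion receives TEV and the other receives vehicle. Do this for wild type as well, since you need to see whether the treatment itself changes anything. Allow an hour at 30°C. Begin with fifty parts protein to one part enzyme by mass, pH 8 and 1 mM DTT, and pilot those conditions. Denature afterward, and put all four conditions on the same blot, staying in the linear range.

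Look for three things: a single knock-in band near normal size, the disappearance of anti-tag signal, and an unchanged wild type. If one is missing, go back to the digestion.

Then measure the whole band region, smear and all, correct for loading, and work out knock-in over wild type for each treatment, with confidence intervals. The cleaved ratio is the one that speaks to dosage.

If it stays low, seek confirmation, perhaps by immunostaining with 15F1, and breed the extra group if the deficit holds. If it is close to one with a narrow interval, proceed without the reduced-dosage group.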